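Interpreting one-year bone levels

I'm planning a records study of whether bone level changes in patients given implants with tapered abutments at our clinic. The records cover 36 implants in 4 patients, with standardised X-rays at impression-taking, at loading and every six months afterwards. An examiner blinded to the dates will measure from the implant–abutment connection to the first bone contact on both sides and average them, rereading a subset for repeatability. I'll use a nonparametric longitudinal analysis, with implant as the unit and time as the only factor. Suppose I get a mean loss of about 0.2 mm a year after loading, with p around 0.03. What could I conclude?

Your measurement responds to where mineralised bone appears to meet the implant in projection. Beam angle or a change in density can move that edge by a few tenths of a millimetre, and overlapping bone can hide loss on the cheek or tongue side. To create a mean loss of 0.2 mm, though, those errors would have to drift consistently with time. Standardised films and date blinding make that fairly unlikely, although rereading checks only the examiner's contribution.

The larger concern is what you would see if there were no average loss among patients generally. Individual mouths would still change with hygiene, smoking, periodontal health and bite force, carrying their implants together. You have about nine implants per mouth, so one person losing 0.8 mm while three lose nothing would give your entire mean. Your analysis follows each implant over time but treats the 36 as independent. Even a moderate within-patient correlation of 0.3 would reduce the effective sample to roughly 11 and nearly double the standard error, moving a p of 0.03 to roughly 0.2 or higher.

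You could therefore conclude that these implants, in these four people, showed about 0.2 mm of average radiographic loss. You could not claim a statistically established change in your clinic's patients, or attribute anything to the tapered abutments without a comparison group. Even four patients all changing in the same direction gives a two-sided sign-test p of 0.125. I'd report a descriptive case series with each patient's trajectory, and gather more patients before fitting a model with implants nested within them.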